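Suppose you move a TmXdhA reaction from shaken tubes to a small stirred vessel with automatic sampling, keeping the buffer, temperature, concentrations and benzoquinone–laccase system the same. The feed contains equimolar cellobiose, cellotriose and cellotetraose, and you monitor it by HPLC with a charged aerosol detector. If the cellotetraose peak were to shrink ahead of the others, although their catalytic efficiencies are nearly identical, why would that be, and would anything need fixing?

This is how TmXdhA behaves. It oxidizes cellotetraose ahead of the two shorter sugars when they are together, despite converting them at similar speeds separately. The pattern alone is no reason to suspect the vessel or detector.

Nobody knows the cause. The aldonic acids might inhibit the enzyme, an idea that has not been tested. It could also be ordinary competition, concealed by imprecise constants and by single-sugar reactions running near saturation.

Calibrate the detector for each sugar and acid, and confirm that the lost cellotetraose reappears as its acid. Run the feed without dehydrogenase to check for other losses, and react cellotetraose alone to look for hydrolysis into shorter sugars. Then follow all six compounds in triplicate mixed runs at 1, 3, 7 and 24 hours, beside runs of the individual sugars. Judge the order from incompletely converted samples, since exhausted reactions all look alike.

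If the controls are clean, accept the preference as real and set the vessel's run time from the mixed-feed curves, which are valid under either explanation.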